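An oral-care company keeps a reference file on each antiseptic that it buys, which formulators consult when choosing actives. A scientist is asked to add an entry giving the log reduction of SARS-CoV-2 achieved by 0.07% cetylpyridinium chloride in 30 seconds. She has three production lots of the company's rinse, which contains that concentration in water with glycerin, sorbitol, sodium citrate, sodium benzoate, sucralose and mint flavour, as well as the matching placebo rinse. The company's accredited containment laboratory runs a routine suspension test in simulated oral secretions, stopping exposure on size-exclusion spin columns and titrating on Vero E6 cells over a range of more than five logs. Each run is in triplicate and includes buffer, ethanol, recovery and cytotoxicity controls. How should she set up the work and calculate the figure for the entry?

The entry will be read as a property of cetylpyridinium chloride (CPC) by formulators who may put it into quite different products. The obvious experiment, comparing three lots of rinse with placebo, measures its performance in one formulation. A large reduction could come from CPC alone, or from CPC helped by mint oils that disturb the viral envelope. A modest one could reflect limited potency, or a lower free concentration because the cation associates with benzoate, citrate or flavour components.

The placebo cannot separate these readings. It shows what the excipients do without CPC, and an ingredient that is inactive alone can still strengthen or weaken an antiseptic. Subtracting the placebo result leaves that interaction in the figure, and all three lots would share it. The interaction may be small, but nothing in that comparison would establish its size.

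Other sources of apparent killing are already covered. The recovery control would reveal virus lost on the columns, and the cytotoxicity control would reveal cell damage that distorts the titration. Continued action beyond 30 seconds is unlikely with prompt column separation, while simulated secretions provide a relevant organic load. The assay itself needs no alteration.

She should therefore make the test article a solution of the purchased CPC at 0.07% in water, and run it for 30 seconds in the routine triplicate test with the existing controls. The rinse and placebo are unnecessary for this entry. The figure is the mean log10 titre of the column-processed buffer control minus the mean log10 titre after CPC, reported with its confidence interval, temperature, organic load and final concentration after mixing. If no virus is recovered, it should be entered as at least the reduction that the detection limit allows.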